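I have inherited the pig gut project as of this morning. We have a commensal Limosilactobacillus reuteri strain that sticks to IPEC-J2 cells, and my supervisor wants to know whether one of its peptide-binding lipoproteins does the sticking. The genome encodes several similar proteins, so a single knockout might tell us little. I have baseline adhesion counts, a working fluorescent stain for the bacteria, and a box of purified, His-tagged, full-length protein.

The standard move would be to add that protein and look for fewer attached bacteria, but this assumes it sticks only to the pig cells. If it also settles back onto the bacteria, I will be adding glue. Adhesion could climb tenfold or more with a real adhesin, and pushing the dose could just supply more glue.

So my first booking is the cytometer. I will incubate the protein with IPEC-J2 cells and with intact bacteria in separate tubes, detect the tag, and give each an antibody-only control. I cannot guess the answer, since it is unknown how many proteins behave this way. If only the cells stain, I can use the stock and concentrate on dose and redundancy.

If both stain, I need a shorter construct. I will find the substrate-binding domain in a predicted structure and drop the N-terminal region. Leaving off the signal peptide may not be enough. Then I will repeat both stains. This is the checkpoint I must not rush: the fragment has to bind the cells while reading at background on bacteria. A small residual shift means recloning with different ends.

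The plate will carry the fragment, the full-length stock and an irrelevant tagged protein, each at 0.1, 1 and 10 µg/ml, added with the bacteria for an hour. I will include higher doses if fragment binding has not plateaued. After washing, I will divide bacteria per cell by the irrelevant-protein figure to get R, then report 100 × (1 − R) as percent inhibition.

If the stock puts R above one and the fragment puts it below, I can argue for bridging and a role in attachment. The rise alone would not convince me. Those paralogs could share the blocked sites, so I still want deletion and complementation if we can manage them. If a verified, saturating fragment does nothing, I will suspect other adhesins and try another line.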